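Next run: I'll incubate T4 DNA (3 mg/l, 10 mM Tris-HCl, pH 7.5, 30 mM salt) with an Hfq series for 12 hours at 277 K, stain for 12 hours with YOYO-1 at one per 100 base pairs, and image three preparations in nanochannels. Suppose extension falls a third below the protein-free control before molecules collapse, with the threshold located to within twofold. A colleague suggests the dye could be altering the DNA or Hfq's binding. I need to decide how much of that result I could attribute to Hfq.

I'll start with how much dye is actually on the DNA. At 3 mg/l there is about 4.6 µM of base pairs, so YOYO-1 is about 46 nM. Each bound molecule adds roughly 0.5 to 0.7 nm to a 100-base-pair stretch that is 34 nm long, lengthening it by at most about 2%. Its four positive charges offset about 2% of the 200 phosphate charges, and the local unwinding can relax because T4 DNA is linear. These changes are small beside a one-third fall in extension, and the protein-free control carries them too.

Could Hfq displace the dye and shorten the DNA that way? Even complete displacement would only remove that 2% of added length, more than tenfold too little to explain the result. The concern would be serious near saturating dye, around one per four base pairs, but this loading is about 25 times lower.

Then I wonder whether the dye changes Hfq binding. Each YOYO-1 covers roughly four base pairs, leaving about 96% of the DNA unoccupied. Even allowing for a disturbed region two or three times that size, I would expect available sites to change by only around a tenth. Hfq also binds first, although 12 hours of staining allows some redistribution. To move the collapse threshold beyond its twofold uncertainty, this sparse dye would have to change effective binding or bridging by something like twofold, and I see no good reason to expect that. Simple competition would, if anything, slightly weaken compaction.

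I would attribute essentially all of the one-third reduction, and the subsequent collapse, to Hfq. The dye's contribution is roughly a few percentage points of extension at most, and any threshold shift should lie well within your twofold bracket. Run it as planned with the identically stained control, and report the threshold for this buffer, DNA concentration and channel size.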